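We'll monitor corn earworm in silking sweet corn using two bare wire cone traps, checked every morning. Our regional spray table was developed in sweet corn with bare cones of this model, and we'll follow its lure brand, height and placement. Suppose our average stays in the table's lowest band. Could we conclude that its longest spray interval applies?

A low count from a scent-baited device can mislead if animals also rely on vision and the device is hard to see. Earworm males apparently do use brightness, and bare wire catches fewer than white nylon or wire wrapped in white cheesecloth. Reading bare-trap counts against a table made for brighter traps would therefore understate the risk.

That error needs a mismatch between your trap and the one behind the table, and you have none. The moths that bare cones miss are already allowed for in the thresholds.

So yes, that result would support the longest interval. Leave the cones bare, average the counts as the table directs, and follow its recommendation.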